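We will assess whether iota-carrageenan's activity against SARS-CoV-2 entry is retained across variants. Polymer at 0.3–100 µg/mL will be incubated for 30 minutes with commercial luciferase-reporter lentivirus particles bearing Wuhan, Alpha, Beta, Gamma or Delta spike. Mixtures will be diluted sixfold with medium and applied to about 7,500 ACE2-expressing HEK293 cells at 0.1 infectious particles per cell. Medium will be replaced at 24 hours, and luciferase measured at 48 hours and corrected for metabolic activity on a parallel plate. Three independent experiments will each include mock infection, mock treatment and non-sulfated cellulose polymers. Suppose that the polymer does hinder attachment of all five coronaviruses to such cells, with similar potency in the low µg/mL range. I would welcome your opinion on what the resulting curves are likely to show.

The reporter particles must attach and enter through spike and ACE2 before producing luciferase, so hindered attachment should lower the signal. About 750 infectious particles per well should give a measurable response that is roughly proportional to entry. The polymer is present throughout the 24-hour exposure, and the medium change and cell-based readout leave little to interfere with the luciferase reaction.

One concern is the sixfold dilution. If 0.3–100 µg/mL describes the preincubation, the cells see only about 0.05–17 µg/mL. If binding reverses readily, the midpoint plotted against preincubation concentration could be up to sixfold higher than the true potency. A final-concentration midpoint of roughly 2 µg/mL would appear near 12 µg/mL, still well within the series. Potency would have to be above roughly 15 µg/mL for the midpoint to be missed, and the shift applies equally to all variants.

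A second concern is that sulfated polymers can also hinder lentiviral attachment independently of spike, which the non-sulfated celluloses do not test. This could conceal differences between variants if it were considerably stronger than the spike-dependent effect. Here, however, all five viruses are taken to be similarly sensitive in the low µg/mL range, so there is no difference to conceal. It mainly limits claims of spike specificity, which particles bearing an unrelated envelope such as VSV-G would address.

The likely result is five similar, descending sigmoid curves, near mock-treated levels at the lowest dose and strongly suppressed at the highest, although the bottom plateau may be incomplete. Midpoints should lie in the low µg/mL range as final concentrations, or somewhat lower if binding during preincubation persists, and within roughly two- to threefold of one another. Raw luminescence may differ among stocks, so each should be normalised to its own mock treatment. The cellulose curves and metabolic activity should stay essentially flat. That pattern would support retained activity across the variants.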